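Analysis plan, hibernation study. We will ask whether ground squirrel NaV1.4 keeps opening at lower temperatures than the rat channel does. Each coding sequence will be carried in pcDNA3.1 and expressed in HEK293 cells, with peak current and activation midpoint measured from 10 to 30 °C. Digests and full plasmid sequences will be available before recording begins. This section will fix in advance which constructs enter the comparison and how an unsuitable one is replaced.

Most people would replace a troublesome clone with a standard codon-optimized gene. We will not rely on that for stability, because NaV1.4 genes from two poison frogs still recombine in *E. coli* in pcDNA3.1 after such optimization. Versions recoded to be maximally unlike the original DNA are stable and functional.

For each gene, we will grow about ten clones under usual conditions and in a strain for unstable DNA at 30 °C, alongside a stable same-backbone control. After preparation-scale regrowth, clones with correct digests will be fully sequenced against directly sequenced cDNA PCR products. Constructs that stay correct will be kept, with every preparation verified if they need gentler growth. Control failure will prompt troubleshooting of strain and handling.

A construct that alone fails both conditions will be resynthesized with as many bases changed as possible, its protein unchanged and supplier optimization disabled.

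Is that sure to work? No. The fix is established for those two related frog genes, and has not been shown to beat a low-copy vector. We will therefore admit a recoded gene only after it passes the same stability check and gives currents above mock-transfected cells.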